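A total can sit still while one ingredient moves sharply. I've been reading about Arabidopsis given extra thiamin genes, where combined native and introduced transcripts can look normal despite plentiful vitamin. The native genes probably quieten as the introduced ones work.

Likewise, trypanosome parasites make fatty acids from carbon-13 acetate without visibly labelling the overall pool, probably because so much unlabelled fat is present. Radioactive acetate, having almost no background, reveals the synthesis. Both totals suggest inactivity where there is activity.

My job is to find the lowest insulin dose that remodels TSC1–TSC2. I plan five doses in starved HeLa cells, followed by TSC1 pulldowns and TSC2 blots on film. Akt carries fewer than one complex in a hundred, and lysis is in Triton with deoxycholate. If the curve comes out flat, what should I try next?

Akt's few complexes are my introduced transcripts or new fat, and the remainder is my background. Even an effective dose will appear inert. A more sensitive detector won't rescue me, because it would brighten the unchanged complexes equally. I need selectivity, as with the plants.

I'll therefore pull down Akt, using a pan-Akt antibody so that unstimulated samples are captured too. With milligrams of lysate and 1 μM insulin for 15 minutes as my positive control, I'll plot TSC1/TSC2 against dose, looking for the first fall with TSC2/Akt unchanged.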